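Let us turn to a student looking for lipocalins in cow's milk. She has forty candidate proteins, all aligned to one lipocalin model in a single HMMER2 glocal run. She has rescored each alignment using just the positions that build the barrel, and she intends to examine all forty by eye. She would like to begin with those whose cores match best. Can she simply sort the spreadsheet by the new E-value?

Yes, she can. You would hesitate if that column mixed HMMER2 glocal with HMMER3 local results. After core rescoring, HMMER3's reported false hits tend to look more convincing, so each program needs its own measured cutoff. But look at where her numbers came from: one run, against one model. They all share a scale, and she only wants their order. Converting them to false-positive rates would not reverse any pair. So she sorts from smallest to largest and starts reading alignments at the top.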